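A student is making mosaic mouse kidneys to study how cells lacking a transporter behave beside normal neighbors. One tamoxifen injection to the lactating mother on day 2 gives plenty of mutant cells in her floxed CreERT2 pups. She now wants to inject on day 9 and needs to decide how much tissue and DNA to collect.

1. Can she predict the yield from growth?

No. Measured deletion can decline tenfold beyond that prediction. Support comes from limited Pkd1 work, so she should measure her transporter locus for each induction day.

2. What should she prepare for on day 9?

She should allow for 1% deletion or less, pooling digital PCR wells until at least 100 recombined junctions are counted.

3. Would counting lost floxed copies suffice on day 2?

No. Excised DNA may survive as circles and mask loss, so both ages need a calibrated junction assay.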